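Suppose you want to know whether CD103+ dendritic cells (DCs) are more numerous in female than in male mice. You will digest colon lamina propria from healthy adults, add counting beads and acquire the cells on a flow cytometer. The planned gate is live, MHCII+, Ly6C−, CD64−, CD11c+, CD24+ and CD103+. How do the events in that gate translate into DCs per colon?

A gate's count is the sum of every population that meets all its conditions. In healthy mouse colon, the CD64−CD24+CD103−CD11b+ count is therefore conventional DCs plus CD14+CD26+ DCs plus CD14+CD26− atypical macrophages, and separating those terms takes CD14 and CD26 staining.

Your gate, however, requires CD103. Both CD14+ subsets lack it, so neither contributes to your sum. It follows that DCs recovered per colon = gated events × (beads added ÷ beads acquired) ÷ fraction of the digest stained. Keep the planned gate and compare the sexes on that number.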